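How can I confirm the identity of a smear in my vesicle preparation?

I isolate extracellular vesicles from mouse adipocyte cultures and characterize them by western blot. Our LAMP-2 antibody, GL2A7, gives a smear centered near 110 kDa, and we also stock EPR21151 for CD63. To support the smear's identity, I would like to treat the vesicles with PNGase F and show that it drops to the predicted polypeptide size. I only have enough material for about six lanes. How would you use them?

Get a second LAMP-2 antibody before you spend those vesicles. With GL2A7, the likely outcome is a smear in the untreated lane and nothing in the treated one. A size shift is only visible if the antibody binds the product, and this clone has been reported to lose its signal after PNGase F. Its epitope might depend on a glycan, or be disturbed when the enzyme converts glycosylated asparagine to aspartate. The mechanism is unsettled.

1. Obtain an antibody validated on deglycosylated mouse LAMP-2. One directed at the cytoplasmic tail is a sensible choice because that region has no glycans. Tails differ among isoforms, so check which it detects.
2. Try both antibodies on digested and undigested adipocyte lysate. Evidence on GL2A7 is thin and other labs' experience is mixed, so check its behavior on material you can spare.
3. Calculate the expected mass as the number of mature residues multiplied by 0.11 kDa. Allowing for remaining O-glycans, look around 40-50 kDa.
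4. Denature the vesicles and divide them equally. Add PNGase F to one half and buffer to the other, then incubate them identically under the supplier's conditions.
5. Load three pairs of mock and digested sample. Probe one pair with GL2A7, one with the new antibody, and one with EPR21151, which still detects mouse CD63 after digestion and can serve as your control.
6. Read the pairs together. If GL2A7 detects only the mock while CD63 stays strong and shifts down, lost recognition is the likely explanation. A core-sized band with the new antibody confirms it. If your mock smear also vanishes, look for proteolysis or a handling error.

Use the new antibody's shift as the evidence in your figure. An empty lane cannot establish the product's size or show that digestion finished. You can keep using GL2A7 for routine checks of undigested preparations.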